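A channel 40 micrometres deep, freshly cast in a water-softening polymer composite, can be a near-perfect copy of its mould. After soaking and heat sealing, half or more of that depth may be gone. An engineer who inspects it before sealing will promise more flow than the device delivers.

Plant geneticists face something similar. In Arabidopsis repair mutants, chromosomes can look whole in the first meiotic division and fall to pieces in the second, probably because sister chromatids had been holding the fragments together. In both cases, inspection comes before the step that exposes the weakness.

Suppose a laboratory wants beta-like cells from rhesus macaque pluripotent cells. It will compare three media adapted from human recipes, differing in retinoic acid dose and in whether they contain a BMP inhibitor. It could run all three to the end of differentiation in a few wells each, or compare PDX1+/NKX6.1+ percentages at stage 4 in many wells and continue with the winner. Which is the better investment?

The second design judges the product before its hardest test, so hidden failures count as successes. The progenitor stain corresponds to the unsealed channel or the first division, and endocrine induction to what follows. The winning medium could make hardly any beta-like cells.

Choose the first design. In human cultures lacking BMP inhibition, an intestinal program can sit inside the double-positive cells and accompany very poor endocrine yield. In macaques this is a suspicion, so measure CDX2 within that population at stage 4. Don't select on low CDX2 alone: in human cells, sustained Noggin and brief early LDN193189 both reduce it, but only Noggin improves output. Give all three the same induction, in independent runs, and choose by C-peptide+/NKX6.1+ yield.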